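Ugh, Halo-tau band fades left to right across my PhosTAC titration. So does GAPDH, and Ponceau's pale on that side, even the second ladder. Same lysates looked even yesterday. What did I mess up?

Almost certainly the transfer. The ladder faded too, and it has nothing to do with your lysates or compound. Most likely the sandwich had poor contact on that side from tired sponges or uneven clamping. Otherwise, part of the membrane was poorly wetted or not submerged.

If you still have the gel, Coomassie it. Extra protein left on the pale side confirms the problem.

Rerun the same lysates with fresh filter paper and springy sponges, wet the membrane fully (methanol first for PVDF), roll each layer and fill the tank. For semi-dry, check that the lid sits level. Ponceau before blocking, and swap cassettes if the fade returns.

Don't rescue this blot by normalising to GAPDH. Next time, load DMSO at both ends so a gradient can't mimic a dose response.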